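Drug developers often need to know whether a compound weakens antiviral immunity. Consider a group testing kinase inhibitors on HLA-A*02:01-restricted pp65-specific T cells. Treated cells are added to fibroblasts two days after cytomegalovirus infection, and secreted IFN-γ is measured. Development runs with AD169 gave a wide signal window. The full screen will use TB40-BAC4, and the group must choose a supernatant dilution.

Recognition reflects a balance between antigen supply and viral evasion. AD169 supplies exceptional amounts of pp65; with less, TB40-BAC4's US11 apparently suffices to silence this assay, even without US2, US3 and US6 and despite IFN-γ pretreatment. There may be no signal to inhibit.

Before screening, assay drug-free supernatants undiluted and compute (infected − uninfected) / (peptide-loaded − uninfected). If this approaches zero despite confirmed infection, vary timing, dose and effectors individually. Engineered T cells added at infection can respond, but outcomes vary among laboratories, so establish your own window.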